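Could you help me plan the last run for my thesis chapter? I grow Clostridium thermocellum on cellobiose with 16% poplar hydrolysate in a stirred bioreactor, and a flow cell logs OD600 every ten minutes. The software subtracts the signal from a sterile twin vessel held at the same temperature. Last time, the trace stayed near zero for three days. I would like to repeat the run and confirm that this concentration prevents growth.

A flow cell adds the liquid's absorbance to the cells' turbidity. Both wild-type and tolerant C. thermocellum can lighten poplar hydrolysate, even driving readings below a sterile reference, so your level trace could conceal modest growth.

Draw samples after inoculation and twice daily. Read each against water, centrifuge it, and promptly read its supernatant at the same path length and dilution. Subtract the second reading from the first. Report no growth over that period only if this difference rises no more than replicate noise, and confirm with cell counts.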